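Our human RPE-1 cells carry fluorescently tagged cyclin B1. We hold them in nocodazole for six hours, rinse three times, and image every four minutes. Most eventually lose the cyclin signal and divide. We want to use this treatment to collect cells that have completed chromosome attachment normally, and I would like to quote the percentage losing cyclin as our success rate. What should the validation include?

Falling cyclin tells you that APC/C is active, which can happen with the checkpoint still signalling. In budding yeast released from long nocodazole arrests, such slippage can account for more than half of complete cyclin degradation events. That proportion has not been established for human cells, so measure yours.

Image tagged Mad2 alongside cyclin B1, find where each sustained decline begins, and inspect the kinetochores in that frame. Count cells with Mad2 cleared as satisfied and those retaining it as slipping, even if they divide. Mad2 is only a proxy for attachment, so also follow chromosome segregation.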